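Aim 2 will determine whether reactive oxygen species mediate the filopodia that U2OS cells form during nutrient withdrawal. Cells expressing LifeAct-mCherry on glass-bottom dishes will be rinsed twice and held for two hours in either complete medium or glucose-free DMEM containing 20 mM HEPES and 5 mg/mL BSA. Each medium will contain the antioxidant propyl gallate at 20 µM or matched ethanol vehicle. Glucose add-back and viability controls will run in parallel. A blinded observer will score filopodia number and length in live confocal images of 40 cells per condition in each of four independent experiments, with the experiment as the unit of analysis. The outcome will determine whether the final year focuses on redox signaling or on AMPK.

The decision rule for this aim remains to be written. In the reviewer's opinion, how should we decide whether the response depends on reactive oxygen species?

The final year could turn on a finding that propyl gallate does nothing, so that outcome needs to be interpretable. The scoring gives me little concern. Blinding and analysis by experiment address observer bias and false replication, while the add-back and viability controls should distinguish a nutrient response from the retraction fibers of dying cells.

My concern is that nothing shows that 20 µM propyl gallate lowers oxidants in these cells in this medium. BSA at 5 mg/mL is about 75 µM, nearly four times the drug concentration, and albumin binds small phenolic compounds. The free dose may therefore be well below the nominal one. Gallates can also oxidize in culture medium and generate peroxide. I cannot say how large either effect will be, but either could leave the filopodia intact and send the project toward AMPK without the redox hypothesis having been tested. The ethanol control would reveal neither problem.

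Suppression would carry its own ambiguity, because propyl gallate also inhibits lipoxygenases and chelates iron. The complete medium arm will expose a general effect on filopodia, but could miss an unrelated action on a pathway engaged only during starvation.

Would propyl gallate have to inhibit even if the hypothesis were true? Scavenging superoxide can yield hydrogen peroxide, as can oxidation of the gallate itself, and peroxide is the species best suited to carrying a signal. The drug could therefore preserve or increase filopodia precisely because they depend on oxidants. Raising the dose to overcome albumin binding would not remove that risk.

I would rest the decision on catalase added to the medium, which destroys peroxide and avoids the gallate's other actions. Within each experiment, calculate the fraction of the starvation-induced increase in filopodia number that it removes, scoring length separately. Include heat-inactivated enzyme as a control, and test whether a nontoxic dose of peroxide induces filopodia in fed cells.

The applicants should pursue redox signaling if active catalase consistently removes most of the increase and peroxide reproduces it. An unchanged or higher count with propyl gallate should not count against that conclusion. If both tests are negative, AMPK becomes the better investment, although a role for intracellular oxidants would remain possible.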